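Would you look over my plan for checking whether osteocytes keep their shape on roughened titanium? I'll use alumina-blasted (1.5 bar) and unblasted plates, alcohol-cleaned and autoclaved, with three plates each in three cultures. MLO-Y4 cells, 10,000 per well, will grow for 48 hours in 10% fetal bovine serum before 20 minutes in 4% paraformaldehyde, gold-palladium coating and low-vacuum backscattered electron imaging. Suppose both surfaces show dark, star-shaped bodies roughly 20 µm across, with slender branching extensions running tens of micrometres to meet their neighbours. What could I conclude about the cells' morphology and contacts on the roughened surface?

The darkness of those bodies is what you would expect from backscatter contrast, since carbon-rich cells return fewer electrons than titanium, even through a thin gold-palladium coat. Embedded alumina and blasting pits can look dark too, so could they be posing as cells? They would appear as angular chips or irregular hollows, and would not form 20 µm stars with fine branches running tens of micrometres to their neighbours. The same shapes also appear on your unblasted plates, which have neither grit nor blasting pits. You can confidently read them as cells.

If the pattern holds across your three cultures, you can conclude that MLO-Y4 cells attach to the roughened titanium and keep their characteristic stellate, dendritic shape at 48 hours, much as they do on unblasted titanium. Their processes also reach neighbouring cells, forming a network of apparent physical contacts, although the images don't establish gap-junction coupling. For the question of whether these cells keep their shape, your plan is sound as it stands.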